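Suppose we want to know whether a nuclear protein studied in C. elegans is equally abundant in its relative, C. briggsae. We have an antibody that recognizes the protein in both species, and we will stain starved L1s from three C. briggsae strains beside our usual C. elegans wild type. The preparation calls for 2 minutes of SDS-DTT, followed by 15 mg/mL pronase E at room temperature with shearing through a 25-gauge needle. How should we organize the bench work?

You will be tempted to set one timer for all the tubes. But even within C. elegans, starved L1s seem to need from roughly 7 to 30 minutes depending on the strain. That is little more than bench lore, and whether it carries over to C. briggsae is an open question. Still, larvae that antibody cannot enter will look dim however much protein they contain.

So rehearse with every strain. On two days, digest duplicate pellets of equal age and size, no more than 40 µL, keeping reagents and shearing constant and labels coded. Put a microliter or two under the dissecting microscope every few minutes, beginning before minute seven. You are waiting for broken worms and loose cells to start accumulating. At that point, note the time and add 900 µL of egg buffer per 100 µL of pronase.

In C. elegans this yields larvae you can stain. For the new species, verify it with a control antibody against internal cells. If the recorded times match, adopt one and spot-check it. Otherwise, let the microscope decide when each tube stops.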